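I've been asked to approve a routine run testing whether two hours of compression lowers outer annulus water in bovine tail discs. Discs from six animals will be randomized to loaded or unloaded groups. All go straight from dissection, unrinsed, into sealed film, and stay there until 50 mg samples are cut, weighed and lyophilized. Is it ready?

The answer will be a gap between two groups, so a change in the controls could pose as an effect of loading. Yeast repair assays have that weakness: a control plasmid can fail in one mutant, probably through its telomere repeats, and inflate the repair score.

With discs, the concern is that control outer annulus can swell during culture, making papain-treated tissue look dry at its native water content. Reports conflict, so in a culture experiment I'd check against day 0 discs.

But that swelling needs a bath to draw on. These discs are sealed from dissection onward and never meet medium or wash buffer. My unloaded controls are effectively fresh tissue already, and another fresh group would duplicate them. I'll run it as written and compare loaded with unloaded within each animal.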